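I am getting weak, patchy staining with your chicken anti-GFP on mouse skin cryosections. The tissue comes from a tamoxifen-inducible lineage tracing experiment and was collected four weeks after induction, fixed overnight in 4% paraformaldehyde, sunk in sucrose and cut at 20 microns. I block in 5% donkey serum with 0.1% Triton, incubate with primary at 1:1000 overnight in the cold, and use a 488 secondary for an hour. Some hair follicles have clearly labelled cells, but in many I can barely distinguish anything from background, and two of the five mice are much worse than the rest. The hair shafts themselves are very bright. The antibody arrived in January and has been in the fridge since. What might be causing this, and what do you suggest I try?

My best bet is overfixation, which weakens staining and adds to skin's green autofluorescence. Bright hair shafts are normal, and fridge storage is unlikely to be responsible.

On existing sections, switch to a far-red secondary for two hours, use 0.3% Triton for better penetration, and try the primary at 1:500. Fix future samples for two to four hours at 4°C.

Uneven tamoxifen induction could also explain the two poor mice, and some unlabelled follicles are expected. Stain a good and a poor mouse together, with a no-primary control. Sparse but bright cells point to low recombination, so review dosing. Uniformly dim cells point to fixation, so fall back on gentle retrieval in pH 6 citrate at 70°C for 20 minutes, using adhesive slides.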